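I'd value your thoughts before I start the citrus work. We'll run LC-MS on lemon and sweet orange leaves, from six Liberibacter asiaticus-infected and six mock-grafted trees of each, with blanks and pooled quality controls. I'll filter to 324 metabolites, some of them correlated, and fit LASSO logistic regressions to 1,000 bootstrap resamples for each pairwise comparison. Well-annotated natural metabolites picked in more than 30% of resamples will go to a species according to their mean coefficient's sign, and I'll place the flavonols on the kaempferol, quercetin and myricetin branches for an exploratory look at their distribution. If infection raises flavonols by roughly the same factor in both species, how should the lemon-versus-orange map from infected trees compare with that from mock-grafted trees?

Correlated flavonols split LASSO's votes, so some could just miss 30% and leave a branch looking sparse. Would that push the two maps apart systematically? Infection would have to change which flavonols best distinguish the species, but a common multiplier preserves their lemon-to-orange ratios and drops out on standardisation. Both maps also face the same cutoff, which can hide a compound but doesn't reverse its sign.

So I'd expect broadly the same map, with flavonols going to the same species on the same branches, give or take chance swaps among correlated or borderline picks with six trees per group. The overall rise will show up when you compare infected with mock within each species.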